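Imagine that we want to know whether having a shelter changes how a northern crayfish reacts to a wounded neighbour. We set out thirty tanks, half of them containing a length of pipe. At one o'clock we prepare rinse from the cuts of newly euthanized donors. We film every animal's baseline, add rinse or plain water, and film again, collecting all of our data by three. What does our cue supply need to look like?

If this took weeks, we would consider freezing rinse to avoid killing donors daily. Contrary to its reputation, it still slows these crayfish after roughly a month at −20°C. Because laboratories get differing results, we would first check that, at our dilution, it worked as well as fresh and better than water.

But look at the clock. We finish in two hours, so one preparation serves every tank, and a freezer would spare no animals. We make one fresh batch and use it that afternoon.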